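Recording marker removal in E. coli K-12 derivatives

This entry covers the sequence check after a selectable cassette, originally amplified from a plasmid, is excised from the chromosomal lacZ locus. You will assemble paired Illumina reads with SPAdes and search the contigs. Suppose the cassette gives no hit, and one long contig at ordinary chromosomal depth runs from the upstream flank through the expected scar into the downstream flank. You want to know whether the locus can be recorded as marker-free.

Read the answer from the assembly in the usual way. An empty search is unsafe when it is the sole evidence that a plasmid is absent, because SPAdes can drop an entire E. coli plasmid from both contigs and graph despite adequate reads. Here the question concerns one chromosomal site, and that site has been assembled from one side to the other. The conclusion rests on sequence that is present, so the omission of a separate molecule, for whatever reason, would not alter it.

1. Open the design file for the edited locus. It defines the flanks and the scar that correct excision leaves, and so provides the reference for the comparison.

2. Align the spanning contig to that design. Including both flanks places the junction at lacZ and distinguishes it from any similar scar left by earlier edits elsewhere.

3. Note the coordinates where the upstream flank ends and the downstream flank begins. With only the scar between them, there is no room for the cassette at this site. This continuous junction is the main evidence for the record.

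4. Add the result of the cassette search. The lack of a hit agrees with the junction, and recording the query tells later users which marker was removed.

5. Save the alignment with the contig name, the assembler version and the stock number. Anyone planning another edit can then see exactly what the locus contains and design primers against it.

6. Update the genotype in the strain database, since colleagues choose their starting strains from that entry. Record the lacZ locus as marker-free with the expected scar, and close the sequence check.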